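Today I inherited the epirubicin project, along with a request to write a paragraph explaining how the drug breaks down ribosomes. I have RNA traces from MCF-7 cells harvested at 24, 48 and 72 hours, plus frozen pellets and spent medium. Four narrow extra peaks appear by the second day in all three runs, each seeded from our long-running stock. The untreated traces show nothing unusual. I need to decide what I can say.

The neatness bothers me, because chemotherapy usually smears rRNA in clean cells. Mycoplasma can sharpen that response into bands while leaving untreated RNA intact, and our three runs could simply share one infection.

I will test the saved pellets and medium by Mycoplasma PCR first. Until then, my paragraph will mention possible contamination and offer no mechanism. Shape alone proves nothing, and the effect's generality is unsettled. If the PCR is positive, I will repeat with verified clean cells. A smear there would implicate infection, while persistent bands would deserve a cleavage study.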